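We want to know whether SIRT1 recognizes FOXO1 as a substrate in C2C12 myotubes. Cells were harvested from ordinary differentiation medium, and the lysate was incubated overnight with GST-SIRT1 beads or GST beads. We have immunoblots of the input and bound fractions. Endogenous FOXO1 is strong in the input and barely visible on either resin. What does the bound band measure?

Let T be total FOXO1, f its acylated fraction, and a and d the capture efficiencies of the acylated and deacylated forms. Input reports T, whereas

bound/input = fa + (1 − f)d.

Enzymes often prefer substrate to product, making d small. If cellular sirtuins have driven f toward zero, even abundant FOXO1 binds poorly. Inhibitors added at lysis only preserve f.

Therefore, raise f in living cells. Start with 10 mM nicotinamide for 24 hours, alongside vehicle dishes, and compare bound/input for each. An increase suggests a substrate relationship, but proof requires a deacylation assay.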